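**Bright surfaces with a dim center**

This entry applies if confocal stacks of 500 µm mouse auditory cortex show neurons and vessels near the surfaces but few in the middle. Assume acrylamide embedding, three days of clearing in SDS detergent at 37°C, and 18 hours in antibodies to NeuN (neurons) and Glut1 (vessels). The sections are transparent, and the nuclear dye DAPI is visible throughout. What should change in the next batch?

**First change:** Try two days of clearing on fresh sections, and resist adding more. In mouse cortex handled this way, NeuN and Glut1 stain less deeply in 18 hours when clearing runs for three days instead of two. DAPI looks the same either way, so it does not rule out this problem.

**Confirm:** The effect is inconsistent between laboratories, so test it with your antibodies. Process matched sections with one, two and three days of SDS, equal washes and an 18–24 hour stain. Collect full-thickness stacks at the same settings. Compare background-corrected brightness together with the depth at which it halves, because a weak stain can seem to penetrate well.

**Improve the stain:** After washing for a day in phosphate-buffered saline with 0.2% Triton X-100, heat in that buffer at 50°C for an hour, then stain at room temperature. Each step helps both labels, though neither is known to rescue longer-cleared sections.

**Decide:** If three-day clearing is worse, switch to the best shorter time that keeps the center visible. If it is no worse, keep it. Either way, give your final sections three days in antibody.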